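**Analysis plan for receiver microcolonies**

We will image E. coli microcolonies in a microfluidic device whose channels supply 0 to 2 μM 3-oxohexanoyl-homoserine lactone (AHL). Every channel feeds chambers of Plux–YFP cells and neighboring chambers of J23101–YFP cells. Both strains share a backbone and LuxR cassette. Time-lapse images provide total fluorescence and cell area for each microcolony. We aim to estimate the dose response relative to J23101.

The shared channels expose LuxR-containing reference cells to AHL. That combination can repress J23101, so neighboring chambers are unsuitable denominators. A fractional repression r would inflate activity by 1/(1 − r), and dose-dependent repression would distort the fitted curve.

We will therefore take one denominator from reference chambers in the solvent-only channel of each run. After background and illumination correction, we will calculate S = (dF/dt)/A, with total cell area A replacing optical density. We will average over exponential growth, before cells leave the chambers. Relative Promoter Units will equal S(Plux at each dose)/S(J23101 without AHL), and we will report that the reference carried LuxR.

AHL-exposed reference chambers will serve only to estimate r = 1 − S(with AHL)/S(without AHL). Evidence for the repression covers few conditions, so we will assume no particular size. We will also image J23101 cells lacking LuxR and PlacIQ cells carrying it. If both remain steady while the reference falls, we will infer specific repression. If PlacIQ also falls, we will investigate a global effect. Normal elongation will not exclude repression.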